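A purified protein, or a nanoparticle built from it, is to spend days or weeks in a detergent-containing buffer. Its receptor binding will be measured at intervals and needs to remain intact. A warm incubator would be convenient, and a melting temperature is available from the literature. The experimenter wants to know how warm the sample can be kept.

Begin with how a melting temperature is obtained. Heating unfolds a protein, changing the surroundings of its tryptophans and hence their fluorescence. For a simple transition, the unfolded fraction is f = (S − N)/(U − N), where S is the signal and N and U are the folded and unfolded baselines at that temperature. The melting temperature is where f reaches one half. Unfolding therefore starts below it, and a long hold must stay beneath that start.

Next, the curve belongs to a particular sample under particular conditions. At least one scaffolded ancestral SARS-CoV-2 receptor-binding domain has a midpoint near 37 °C in 0.75% CHAPS, against a reported 49 °C. Its nanoparticles in that buffer start losing binding within a week at 35–40 °C, while remaining intact for four weeks at 22–27 °C or 2–8 °C. A borrowed midpoint can thus promise a margin that doesn't exist.

No standard correction repairs this. That gap has not been traced to CHAPS, and the size and sign of detergent shifts vary between laboratories. You need your own curve, which leads to these steps.

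1. Prepare one batch in the final formulation, with and without detergent, so that only one thing differs.
2. Scan both in the same run from 20 to 95 °C. If a fluorescent detergent such as Triton X-100 hides the tryptophan signal, use another readout, such as calorimetry.
3. Mark where each curve leaves its folded baseline.
4. If detergent lowers the transition, hold below that earlier onset, or reduce the detergent as solubility permits and measure again. Otherwise, stay below the formulation's onset with no extra allowance for detergent.
5. Because a quick scan cannot reveal slow damage, compare receptor binding throughout the hold with a −70 °C reference. Aggregation can lag binding loss by weeks.

Keep the chosen temperature while binding stays level, and move colder if it falls.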